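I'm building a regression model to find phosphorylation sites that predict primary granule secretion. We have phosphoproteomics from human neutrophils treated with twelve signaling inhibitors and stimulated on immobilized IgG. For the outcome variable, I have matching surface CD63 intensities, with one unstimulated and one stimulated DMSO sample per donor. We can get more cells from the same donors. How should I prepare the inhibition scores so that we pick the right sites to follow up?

Ordinarily one would scale CD63 between the two DMSO controls, but that builds pathway-specific errors into your outcome, and the model will fit them as biology. Because other vesicles carry CD63, some inhibitors may leave around half the signal while stopping cargo release entirely. Others reduce both together. A fall in resting CD63 would also pass for inhibition.

Collect a new outcome using secreted myeloperoxidase (MPO). After a pilot to gauge noise, give all twelve inhibitors and DMSO matched wells with and without IgG. Chill, spin, measure supernatant MPO by ELISA, and stain the unpermeabilized cells for CD63, viability and a neutrophil marker. Drop toxic treatments, since dying cells spill MPO.

Let Δ be stimulated minus unstimulated under the same treatment. Score each donor as 100 × (1 − Δinhibitor / ΔDMSO), using at least three independent experiments.

Fit the MPO scores, then fit CD63 separately. Sites that predict only CD63 may concern other membrane traffic. We know little about how often these readouts part ways with drugs, so plot them against each other and check discordant inhibitors with elastase.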